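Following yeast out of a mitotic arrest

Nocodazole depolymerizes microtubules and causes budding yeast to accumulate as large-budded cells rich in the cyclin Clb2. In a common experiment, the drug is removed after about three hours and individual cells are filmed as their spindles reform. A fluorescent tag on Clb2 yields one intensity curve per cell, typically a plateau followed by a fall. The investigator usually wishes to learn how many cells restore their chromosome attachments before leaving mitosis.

The fall marks APC/C activation, which can follow either checkpoint satisfaction or slippage past a checkpoint that is still signalling. Removing the drug does not eliminate slippage and may encourage it. Reattachment can take an hour, and modelling suggests that the last few unattached kinetochores restrain APC/C too weakly to withstand random fluctuations. Counting every complete decline as recovery can thus overstate satisfaction twofold or more, even when cells wait before exiting and then divide.

The remedy is to determine whether Mad2 is still at kinetochores when degradation begins.

1. Image Clb2-mCherry and Mad2-GFP in the same cells from G1 onward, acquiring about eleven Mad2 sections 0.3 µm apart.
2. Correct Clb2 for background, average it over mother and bud, and smooth the curve. Define onset as the beginning of sustained loss.
3. List arrested cells and partial degraders separately. A loss of less than half within 90 minutes is a practical definition of partial.
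4. Obtain a Mad2 localization index by deconvolution, maximum projection and Laplacian-of-Gaussian filtering, keeping the maximum for each cell.
5. Place the threshold 10% above the highest G1 index, and confirm that small changes leave the conclusion intact.
6. Classify cells above threshold at onset as having slipped, and those below as having satisfied the checkpoint.

Mad2 is an indirect measure of attachment, so check it against the missegregation frequency, p, of one marked chromosome. For 16 chromosomes behaving alike and independently, the fraction of haploid cells with any error is 1 − (1 − p)^16. A p of 0.05, for example, would imply about 56%. Agreement with the slippage fraction is supportive, although it does not link the two in individual cells.

Proportions should be measured for each protocol and do not carry over to unperturbed mitosis. Where only Clb2 was recorded, report "onset of Clb2 degradation (APC/C activation)", adding that attachment is unknown and slippage may predominate.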